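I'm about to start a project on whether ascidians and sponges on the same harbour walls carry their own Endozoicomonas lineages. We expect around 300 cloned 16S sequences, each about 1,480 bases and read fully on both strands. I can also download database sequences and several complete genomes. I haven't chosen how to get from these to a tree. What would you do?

Base-calling error is the usual fear, but full coverage of both strands largely takes care of it. What needs thought is that you'll be reading single molecules of a gene that each cell holds several times over. Whenever those repeats have drifted apart, the branches can reflect which repeat was read as much as which organism supplied it. Pool everything, and one ascidian symbiont may look like several, while an uneven draw of repeats could either invent or erase a difference from the sponges.

Endozoicomonas can have divergent 16S paralogs, so start with those genomes. Extract each copy, align it with your clones and references, and mark blocks that separate copies within a strain and recur in other strains. There's no established identity cutoff to use instead. Classify the downloads as well as your own sequences, and keep the type best represented among references. Something like a third may fall outside it, so count losses per host and analyze any substantial second type separately.

Realign with Hahella and Zooshikella as outgroups, then infer likelihood, parsimony and Bayesian trees. They can still disagree on about two-thirds of splits, so claim host specificity only for clades in their strict consensus.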